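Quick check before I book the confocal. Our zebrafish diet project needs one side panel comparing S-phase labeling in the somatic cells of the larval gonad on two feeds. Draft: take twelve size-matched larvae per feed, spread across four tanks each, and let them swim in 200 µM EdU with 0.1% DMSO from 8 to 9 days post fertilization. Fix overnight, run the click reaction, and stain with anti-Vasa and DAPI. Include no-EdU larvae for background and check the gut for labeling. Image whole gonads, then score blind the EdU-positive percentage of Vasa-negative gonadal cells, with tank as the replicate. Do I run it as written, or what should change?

The thing I am taking most on trust is that EdU in the water reaches the gonad. It is a tiny, deep organ, and a bright gut could simply reflect swallowed label, so that control does not strictly prove delivery. But these larvae are small and unscaled, EdU spreads readily through tissue once absorbed, and 200 µM for a whole day is a generous exposure. The somatic gonad is growing at this age, so there should be cycling cells to label. I see no good case for injecting or raising the dose.

Could a day be too long instead? If nearly every somatic cell entered S phase, both feeds would hit the ceiling. That would need an almost uniformly fast-cycling population, which is unlikely in a differentiating larval organ. With few cells per gonad, the long window helps by giving me more positives to count. It measures cumulative labeling, including daughter cells, which suits this comparison. Prolonged EdU can slow division, but exposure is equal across feeds, the larvae are fixed immediately, and 0.1% DMSO is mild.

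Then there is the denominator. Vasa-negative cells include everything around the gonad, so a generous boundary could pull in neighboring tissue. Confocal stacks with DAPI should let me follow the cells wrapping the germ cells, and blind scoring keeps doubtful calls from favoring one feed. Running the click reaction before the antibody is the normal order, and the no-EdU larvae cover autofluorescence from food.

Size matching could hide some effect that acts through growth, but it also avoids merely comparing developmental stages. Four tanks per feed will only resolve a fairly large difference, which is reasonable for a side panel, and tank is the correct replicate.

I will book the confocal and run it as written. I am fairly confident it will give countable labeling and a fair comparison of the feeds.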